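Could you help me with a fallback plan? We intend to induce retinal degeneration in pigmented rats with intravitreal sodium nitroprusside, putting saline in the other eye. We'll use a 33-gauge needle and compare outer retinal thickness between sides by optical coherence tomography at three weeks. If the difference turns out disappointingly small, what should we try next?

Before changing anything, notice that your control lives in the same body as your treatment. With that arrangement, a small difference can mean either that little happened or that both sides changed together.

In ground squirrels, damaging doses of nitroprusside can also injure the opposite, vehicle-injected eye, sometimes about as badly, so comparing eyes can hide the effect. Nobody knows why, and in rats it is only a suspicion. But if it holds, you could abandon a working model or raise an already sufficient dose.

I would first inspect the saline eyes for patches of disrupted outer bands. Then repeat the same dose, randomizing some matched rats to saline in both eyes. Scan everyone beforehand and express each eye's loss against its own baseline. Compare treated eyes and fellow eyes separately with the saline-only rats. Shared injury should show as excess loss on both sides. Consider more drug only if neither side shows enough damage.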